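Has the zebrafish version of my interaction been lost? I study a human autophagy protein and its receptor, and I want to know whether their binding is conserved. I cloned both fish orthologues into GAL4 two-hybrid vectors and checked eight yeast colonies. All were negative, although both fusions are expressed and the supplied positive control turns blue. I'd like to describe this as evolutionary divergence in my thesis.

Eight colonies cannot support that claim. Proteins that really bind may trigger the reporters in only around 5–20% of the colonies carrying both plasmids. At the bottom of that range, eight blanks occur with probability 0.95^8, or about two times in three. The range comes from very limited evidence, so you will have to find out whether your pair falls in it.

Take 100 well-separated co-transformants and give each its own square on two plates. One plate should select only for the plasmids, and the other should also select for the histidine and adenine reporters and contain X-α-Gal. Do likewise for each fusion paired with the opposite empty vector. Resist combining colonies to save plates, because scarce responders then resemble unreliable growth.

Three to five days later, tally the blue, growing squares as a proportion of viable colonies and run Fisher's exact test against each control. A small excess that reappears in a new transformation counts as an interaction, which you should confirm biochemically. If you get none, write that binding was not detected and that the responding fraction is below roughly 3% at 95% confidence.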